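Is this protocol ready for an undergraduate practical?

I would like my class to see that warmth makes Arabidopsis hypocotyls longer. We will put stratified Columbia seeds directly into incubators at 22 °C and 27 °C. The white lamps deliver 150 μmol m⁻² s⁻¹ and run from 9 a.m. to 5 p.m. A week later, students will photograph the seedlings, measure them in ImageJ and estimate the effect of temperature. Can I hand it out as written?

The usual approach is to warm seedlings from germination under bright white light, and its flaw is that in continuous light or long days the warm response almost vanishes. Your lamps are on for only eight hours, so that flaw does not affect you. Columbia responds strongly in bright short days. After a week at your settings, expect the warm hypocotyls to be roughly three times as long as the cool ones, which students should see by eye.

Put several plates in each incubator, match the light between them, and check that the timers agree. Do your normal rehearsal before the class, since exact lengths vary with the lamps. On day seven, have students include a ruler in each photograph and trace from the root junction to the base of the cotyledons. They should report both means in millimetres, along with the difference as a percentage of the cool mean.

You need neither dimmer light nor an initial cool period. Hand out the protocol as written.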